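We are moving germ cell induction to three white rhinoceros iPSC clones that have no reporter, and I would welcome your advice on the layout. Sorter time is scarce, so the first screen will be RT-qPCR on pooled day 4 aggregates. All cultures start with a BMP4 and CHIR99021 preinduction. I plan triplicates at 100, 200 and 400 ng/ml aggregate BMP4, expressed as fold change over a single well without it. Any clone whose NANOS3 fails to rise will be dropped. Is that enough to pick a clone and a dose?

That rule could eliminate your best clone. Following BMP4 and WNT stimulation, some lines form germ cell-like cells most readily with no further BMP4. Such a clone would show fold changes below one at every dose, and you would call it unresponsive. Make zero a full treatment arm, and use undifferentiated cells as the negative reference.

First, give each clone 24 hours on fibronectin with BMP4 (10 ng/ml), CHIR99021 (6 µM) and Y-27632 (10 µM). Keep this BMP4, because specification still depends on the pathway. Avoid extending the step or adding activin A.

Second, make 6,000-cell aggregates in Advanced RPMI 1640 with knockout serum replacement (10%), GlutaMAX and nonessential amino acids. Include SCF (100 ng/ml), EGF (50 ng/ml), LIF (10 ng/ml), Y-27632 (10 µM), IWR1 (2.5 µM), forskolin (10 µM) and bpV(HOpic) (10 µM).

Third, run triplicates at 0, 20, 60 and 200 ng/ml BMP4. Normalize transcripts to stable housekeeping genes and rank all four arms. Do not assume that a little BMP4 will beat none.

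Fourth, if a clone is weak throughout, omit one additive at a time before raising concentrations. IWR1 and forskolin probably matter more than bpV, but check this at the dose you select.

Fifth, take zero and the best other arm to the sorter on day 4, since bulk RNA cannot count cells. Collect CD9/ITGA6 double positives, setting gates with staining controls and undifferentiated cells. Expect only a quarter to a half to be the cells you want, and measure purity by staining. Look for SOX17, TFAP2C, POU5F1 and NANOS3 expression with lowered SOX2.

Finally, decide on the purity-corrected positive fraction together with yield, which is that fraction multiplied by live cells per aggregate.

The case for zero rests on little evidence, so repeat the series for all three clones. Whether these cells can form functional gametes remains unknown.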